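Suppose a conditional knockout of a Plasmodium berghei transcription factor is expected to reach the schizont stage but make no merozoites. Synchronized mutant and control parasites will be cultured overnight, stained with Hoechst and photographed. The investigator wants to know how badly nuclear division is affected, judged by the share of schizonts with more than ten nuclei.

Count these parasites with Giemsa as well as Hoechst, because the stain can decide how severe the defect appears. In late cultures of the P. berghei pbsip2 conditional knockout, over a third of arrested schizonts can have more than ten Hoechst foci, while only a few percent have that many Giemsa nuclei. A new arrested mutant needs checking for the same gap. Its likely source is segregated chromosome sets sharing undivided nuclei, although Giemsa may merge crowded nuclei, and preparation and imaging also differ.

Make thin Giemsa smears every two hours until after the controls mature, recording nuclei and merozoite formation separately. At the final sampling, stain an aliquot with 1 µg/ml Hoechst 33342 in PBS for ten minutes at 37°C. Score both preparations blind in bins of 2–5, 6–10 and more than 10, and compare mutant with control within each stain.

Report "Giemsa nuclei" and "Hoechst foci" as two measurements. Where they disagree, confirm that they match in segmented controls, and image the nuclear envelope before stating that the final division failed or finished.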